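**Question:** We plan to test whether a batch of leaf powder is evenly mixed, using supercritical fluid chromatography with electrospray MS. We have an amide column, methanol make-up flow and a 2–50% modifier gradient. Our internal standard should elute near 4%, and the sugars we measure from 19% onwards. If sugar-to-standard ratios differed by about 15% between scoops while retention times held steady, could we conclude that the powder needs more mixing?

**Best answer:** Your reference is measured under quite different conditions from your targets. Anything that disturbs only the reference will appear, inverted, in every result divided by it. Western blots offer an example: a drug that lowers a protein's total amount can raise its phosphorylated-to-total ratio with no gain in the phosphorylated form.

Your divisor reaches the source in a mobile phase that is nearly all CO2. Peaks eluting there can have erratic areas, probably because the spray pulses, even with make-up flow and steady retention. A low standard reading would make a scoop look rich in every sugar, and you could reject a uniform batch. The effect varies with column and interface, so on yours it is only a suspicion.

To settle it, inject one spiked extract six times with your 2% start and six times starting at about 15%, a few points below the first sugar. Compare the scatter in raw standard areas, sugar areas and ratios. Adopt the higher start if it steadies the standard and keeps the sugars resolved. If the standard merges with the solvent front, or ratios remain noisier than raw sugar areas, use an isotope-labelled sugar that elutes among your analytes.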